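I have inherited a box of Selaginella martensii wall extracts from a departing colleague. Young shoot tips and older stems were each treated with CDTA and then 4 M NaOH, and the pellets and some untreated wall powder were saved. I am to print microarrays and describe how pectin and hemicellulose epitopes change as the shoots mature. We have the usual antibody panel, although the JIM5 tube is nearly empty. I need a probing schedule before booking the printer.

The decision that matters most is where the last of the JIM5 goes. Habit says CDTA, because chelators extract pectin and alkali destroys the esters this antibody favors. But this is a spikemoss, where effective release of homogalacturonan, galactan and arabinan takes NaOH. JIM5 can also still detect homogalacturonan after that treatment. Following habit could leave me comparing two traces and missing most of the signal at both ages.

My schedule will run in this order.

1. I will give the NaOH arrays first claim on JIM5, LM5 and LM6. LM19 goes on them too. Labs differ in how much JIM5 binding survives alkali, and strong LM19 beside weak JIM5 would tell me that JIM5 is missing homogalacturonan.
2. I will spend the remaining pectin antibodies on CDTA arrays of both ages. The pattern rests mostly on one species, so I want to see it in ours.
3. I will keep the xylan, xyloglucan and mannan antibodies for NaOH, since spikemoss CDTA extracts offer them very little.
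4. For every pair of extracts, I will work out the alkali share, N / (C + N), where N and C are the NaOH and CDTA signals from unsaturated spots equivalent to the same weight of starting powder. An extract leaves later runs only if its contribution is reliably negligible at both ages.
5. I will challenge anything unexpected with an enzyme dose series specific to that polymer. A true signal should weaken while the buffer control holds.
6. If old stems or tips still seem short of pectin, I will submit the powder, both extracts and the pellets for sugar analysis, and label fresh sections. Even a day in each solvent can leave much of the wall unextracted, so I will not rely on longer incubations.

My report will describe relative extractable epitope signals. I cannot turn the shares into masses or use the alkali data to claim that esterification changes with age.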